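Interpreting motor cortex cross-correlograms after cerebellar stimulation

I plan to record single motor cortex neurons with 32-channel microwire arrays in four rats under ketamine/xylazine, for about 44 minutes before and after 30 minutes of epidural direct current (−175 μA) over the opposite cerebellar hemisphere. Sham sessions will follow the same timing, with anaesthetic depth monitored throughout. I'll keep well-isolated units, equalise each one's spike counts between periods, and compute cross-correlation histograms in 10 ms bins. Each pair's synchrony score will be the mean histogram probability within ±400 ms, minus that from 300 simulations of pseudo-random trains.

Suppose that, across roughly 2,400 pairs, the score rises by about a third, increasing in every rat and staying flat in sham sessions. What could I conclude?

The obvious reading is that cerebellar stimulation makes motor cortex neurons fire in a more coordinated way. Faster firing could mimic this by producing more chance coincidences, but you equalise each unit's spike counts across periods of equal length and subtract a chance baseline, so a change in mean rate is very unlikely to explain a rise of a third. The flat shams also argue against elapsed time or anaesthetic drift.

The reading therefore holds. Stimulation increased correlated firing in these anaesthetised rats, on the timescale of hundreds of milliseconds that your score measures. Report the effect per rat, since pairs share neurons and the agreement across all four animals is your replication.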